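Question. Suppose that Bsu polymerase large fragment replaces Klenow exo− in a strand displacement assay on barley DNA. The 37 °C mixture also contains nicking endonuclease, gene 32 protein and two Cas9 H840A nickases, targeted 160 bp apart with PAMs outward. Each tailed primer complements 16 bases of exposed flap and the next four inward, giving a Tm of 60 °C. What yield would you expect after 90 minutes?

Model answer. Each primer's binding site lies mostly within a stretch occupied by a protein. Sequence that a polymerase cannot reach is left out of its product, so a chain reaction that depends on that sequence stalls after the first copies.

With Klenow, Cas9 apparently acts as such a barrier. If it also stops Bsu, each new strand will offer the returning primer only four bases, far too few to hold, especially with gene 32 protein present. I would suspect linear copying and little or no detectable product, which could be mistaken for poor enzyme activity. Whether Bsu can evict Cas9 has to be tested.

The rule with Klenow is that the 3′ overhang beyond the flap must have a predicted Tm above 50 °C unaided, while the flap segment's Tm hardly matters. Since that cutoff is empirical, keep the tail and flap segment fixed and compare overhangs of 4, 10, 15, 20 and 25 bases, extending further if none exceeds it. Include controls without Cas9. If the requirement carries over, specific product should appear only with the longer overhangs, and those are the primers to adopt.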